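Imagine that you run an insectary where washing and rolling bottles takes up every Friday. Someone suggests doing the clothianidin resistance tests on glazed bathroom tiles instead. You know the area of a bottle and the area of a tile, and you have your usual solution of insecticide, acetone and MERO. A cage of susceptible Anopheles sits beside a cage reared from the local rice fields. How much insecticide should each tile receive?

Set the MERO level first, starting around 2000 ppm if it is harmless alone, and then recalibrate the dose with your susceptible cage. Scaling by area works roughly for insecticides in plain acetone. Those needing MERO can be about 10 to 200 times weaker on tiles, making susceptible mosquitoes look resistant, and clothianidin becomes much more sensitive to the adjuvant level. So hold that level steady and test fivefold steps from 500 to about 0.006 mg/m². The evidence is narrow, so trust your own curve and confirm resistance with standard assays.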